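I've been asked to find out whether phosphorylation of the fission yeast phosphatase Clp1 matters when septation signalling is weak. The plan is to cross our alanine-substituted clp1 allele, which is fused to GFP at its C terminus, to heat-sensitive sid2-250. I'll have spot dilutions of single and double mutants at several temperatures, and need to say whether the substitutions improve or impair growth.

That cross would test the alanines and GFP together. In W303 budding yeast, untagged net1-6cdk suppresses several mitotic exit mutants, while a tagged version reportedly worsens two, perhaps through the tag, perhaps through a hidden strain difference. Such a reversal isn't established for Clp1, so I need to check my own case.

I'll put only the substitutions into native clp1, in the sid2-250 strain's background, and sequence it. Then I'll spot tagged and untagged doubles beside the singles. If they agree, GFP isn't deciding the interaction. Whichever way it goes, I'll report the untagged allele's effect.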